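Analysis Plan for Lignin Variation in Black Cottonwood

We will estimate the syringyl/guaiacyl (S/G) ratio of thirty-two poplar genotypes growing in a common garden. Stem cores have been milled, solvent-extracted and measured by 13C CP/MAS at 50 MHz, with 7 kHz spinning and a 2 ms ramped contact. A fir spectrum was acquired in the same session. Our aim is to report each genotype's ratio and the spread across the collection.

Subtracting a scaled softwood spectrum is customary, but it roughly halves ratios and understates their spread, although rankings largely survive. The likely cause is softwood's 153 ppm shoulder, which strips away S intensity.

We will therefore model S at 153 ppm and G at 148.5 and 146.5 ppm. Positions, widths and shapes will be refined on one typical spectrum and then frozen, leaving only amplitudes to vary among genotypes. Fitted areas will give S/G = A(153) / [A(148.5) + A(146.5)]. Since findings elsewhere are mixed, we will cross-check high, middle and low genotypes by HSQC.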